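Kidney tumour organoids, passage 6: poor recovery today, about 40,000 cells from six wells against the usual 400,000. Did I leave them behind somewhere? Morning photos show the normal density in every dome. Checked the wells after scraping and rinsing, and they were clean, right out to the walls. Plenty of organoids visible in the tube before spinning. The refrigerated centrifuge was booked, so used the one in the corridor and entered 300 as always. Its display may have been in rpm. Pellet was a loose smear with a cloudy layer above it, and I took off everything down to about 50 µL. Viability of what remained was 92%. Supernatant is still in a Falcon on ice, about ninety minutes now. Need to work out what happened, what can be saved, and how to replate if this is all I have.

My missing organoids are most likely in the Falcon. A setting of 300 rpm gives only about 10–20 × g, which would explain the smear and cloudy layer. Ninety minutes on ice should be survivable.

I'll check a drop under the microscope, top up with cold medium and spin at a confirmed 300 × g for five minutes, ideally at 4°C. If cloudiness persists, they're probably trapped in matrix, so I'll give that layer 20–30 minutes in cold recovery solution and respin, keeping every supernatant until I've counted.

If 40,000 is all I have, I'll keep my usual density by plating one well at roughly 60% of a harvested well's cell content, or splitting further only to my normal seeding number, with 10 µM Y-27632 for the first three days. Then I'll check that centrifuge's display and label it.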